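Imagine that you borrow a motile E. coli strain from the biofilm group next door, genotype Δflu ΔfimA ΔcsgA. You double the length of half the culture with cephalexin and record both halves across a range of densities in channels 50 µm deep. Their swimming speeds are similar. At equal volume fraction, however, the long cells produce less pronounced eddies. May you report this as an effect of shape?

Yes, you may. Ask what else the drug could have changed. In E. coli that display Antigen 43, cephalexin elongation can make cells clump much more readily, and a crowded sample then differs in both adhesion and length. But look at your genotype. The flu gene encodes Antigen 43, and it is missing from both populations, as are type 1 fimbriae and curli. You have no further strain to build.

Carry on with the ordinary analysis. Fourier transform each velocity field and form E(q) = q⟨|ṽ(q)|²⟩/(A⟨v²⟩), with A the area of your image. Locate the peak, q*, in the crowded samples. The eddy size is π/q*, and the strength of collective motion is the value of E at that peak minus its dilute value. Plot this strength against volume fraction for each length.

Do not be alarmed that the long cells come out lower. Elongation need not strengthen collective flow. Report the finding for your strain and channel depth, since the gap may close under tighter confinement.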